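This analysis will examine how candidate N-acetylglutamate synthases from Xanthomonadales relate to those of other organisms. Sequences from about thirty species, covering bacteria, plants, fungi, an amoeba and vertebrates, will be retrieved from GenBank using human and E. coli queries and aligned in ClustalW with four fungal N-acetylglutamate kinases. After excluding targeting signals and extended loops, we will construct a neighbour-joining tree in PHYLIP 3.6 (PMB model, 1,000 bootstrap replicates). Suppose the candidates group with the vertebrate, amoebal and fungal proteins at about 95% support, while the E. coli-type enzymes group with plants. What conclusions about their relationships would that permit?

The PMB model was derived from conserved, ungapped blocks of protein families. It assumes that aligned positions are homologous and evolve like those of ordinary folded proteins with broadly similar compositions, while neighbour joining needs distances that have not saturated. These soluble enzymes fit reasonably well once targeting signals and extended loops are removed. The fungal kinases also belong in the alignment, since the synthases contain a homologous kinase-type domain.

The model or algorithm could still create a grouping, particularly by drawing fast-evolving sequences together, and bootstrapping would not expose a consistent bias. Divergent fungal synthases might be misplaced locally in this way. To overturn the main result, however, the bias would have to pull the Xanthomonadales proteins away from those of fellow gammaproteobacteria and across the deep division between two enzyme families. That is a much larger error than a change of substitution matrix normally produces, and the placement of plants with the E. coli type argues against simple sorting by bacterial or eukaryotic composition.

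A single tree also assumes that the whole protein has one history, whereas the kinase and acetyltransferase domains could have been joined more than once. Separate fusions would make the distance between the two families hard to interpret, but would not readily explain away the candidates' affinity for one of them.

The tree would therefore support the conclusion that the candidates belong to the vertebrate-like family, closer to the vertebrate, amoebal and fungal proteins than to the classical bacterial and plant enzymes. This is a relationship among genes, and it suggests a shared origin distinct from that of the E. coli type. Because the tree is unrooted, and the fungal kinases cannot be assumed to be an outgroup, it would not identify an ancestor or distinguish horizontal transfer from ancient duplication and loss. Synthase or kinase activity would still need biochemical demonstration.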